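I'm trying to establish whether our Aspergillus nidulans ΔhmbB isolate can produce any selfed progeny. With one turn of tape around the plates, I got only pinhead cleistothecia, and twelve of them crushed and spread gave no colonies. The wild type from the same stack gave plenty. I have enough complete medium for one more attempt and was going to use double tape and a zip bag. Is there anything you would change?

Skip both the tape and the bag. ΔhmbB appears to fruit best with only moderate oxygen restriction, and simply untaping a standard plate won't provide that. Fill 9 cm dishes with 40–45 mL of agar and leave them unsealed. At four weeks, collect the occasional large cleistothecia from the colony margin and spread at least 100,000 pooled spores, since fewer than one in a thousand may grow. Waiting six weeks gives more spores, but probably none alive. This advice has limited backing, so keep one taped and one standard unsealed dish to compare.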